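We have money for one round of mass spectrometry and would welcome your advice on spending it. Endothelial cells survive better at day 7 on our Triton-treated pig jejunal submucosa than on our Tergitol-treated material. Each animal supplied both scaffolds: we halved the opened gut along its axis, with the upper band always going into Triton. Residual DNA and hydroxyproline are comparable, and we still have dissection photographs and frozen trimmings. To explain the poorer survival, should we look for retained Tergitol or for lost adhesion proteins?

Keep the money for now, because you have not yet shown that Tergitol is worse. Your upper and lower bands may correspond to the tissue's smooth and wrinkled regions. Smooth tissue can support day-7 viability higher by tens of points, enough to reverse a detergent ranking, even with comparable DNA and collagen.

1. Examine the photographs and trimmings to learn which texture each detergent received.
2. Take fresh tissue, separate the regions at their visible boundary, and randomize pieces of both to each detergent within every pig.
3. Culture for at least a week, scoring spreading as well as viability.
4. Work out Triton minus Tergitol per pig, once for smooth tissue and once for wrinkled. Put a confidence interval on each mean across animals, and merge them only if they agree.
5. Compare the textures within one detergent, since the regional effect has little independent confirmation.

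If a detergent gap remains within regions, send region-matched samples for chemistry. If it disappears or reverses, you will have avoided paying to explain a harm that Tergitol did not cause.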